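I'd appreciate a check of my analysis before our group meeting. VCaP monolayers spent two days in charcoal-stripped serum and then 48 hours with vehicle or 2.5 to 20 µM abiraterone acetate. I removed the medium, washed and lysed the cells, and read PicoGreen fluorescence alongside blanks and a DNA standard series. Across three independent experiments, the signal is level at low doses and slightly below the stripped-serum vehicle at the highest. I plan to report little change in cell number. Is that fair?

Your interpretation is fair, and you can analyse the plates in the standard way.

The concern with this treatment schedule arises when cell number is inferred from resazurin, the dye in alamarBlue. Abiraterone acetate or enzalutamide can make androgen-deprived monolayers reduce more of it, giving a higher signal without additional cells. You read PicoGreen in lysates. It fluoresces on binding double-stranded DNA and does not depend on cellular reducing activity, so that problem cannot affect your values and no correction is needed.

1. Subtract the reagent blank from your samples and standards.
2. Fit the standard curve and verify that every sample lies within its linear portion. Dilute and reread any lysate that is above it.
3. Convert fluorescence to DNA per well, allowing for dilution and lysate volume.
4. Average replicate wells, then calculate relative DNA = treated DNA / vehicle DNA within each experiment. Keep the stripped-serum vehicle as the denominator, so that the effect of serum stripping is not attributed to the drug.
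5. Plot all three experimental values at each concentration, together with their mean and confidence interval. The independent experiment is your unit of replication.
6. If you want a formal test, analyse log DNA amounts with experiment as a blocking factor, and compare each dose with vehicle using Dunnett's adjustment.

At the meeting, say that 48 hours of abiraterone acetate produced little change in cell number as estimated by DNA content. A flat or slightly lower value is unsurprising after a short exposure in cells already deprived of androgen. Call the dip at 20 µM a decrease only if its interval supports that, and avoid describing it as cell death, which total DNA cannot distinguish from slower growth.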